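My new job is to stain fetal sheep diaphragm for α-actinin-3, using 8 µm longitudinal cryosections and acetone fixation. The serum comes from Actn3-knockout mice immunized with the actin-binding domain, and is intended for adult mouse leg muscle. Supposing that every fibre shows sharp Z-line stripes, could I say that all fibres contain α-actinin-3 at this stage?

I'd be taking the right pattern as proof of the right molecule, when a sister protein makes that pattern too. Staining adds up everything that the antibodies bind. As the intended antigen approaches zero, even a feeble reaction with its sister becomes all that I see.

Here the sister is α-actinin-2, a Z-line protein with a very similar actin-binding domain. Adult mouse fast muscle is rich in α-actinin-3, but I can't carry that over to another species, muscle and age. Universal stripes might just mean universal α-actinin-2, and I'd be overstating how early and how widely the target appears.

It's tempting to argue that the mice had α-actinin-2 and so couldn't respond to it. Yet tolerance can fail in just that way, at least on blots in one other family. I need to measure both proteins in this diaphragm beside adult fast muscle. They run at nearly the same size, so I'll use independently validated isoform antibodies and purified standards. I'll also stain Actn3-null mouse muscle, where any stripes must be something else, and test the serum against sheep α-actinin-2. If it binds, I'll try adsorption and revalidate. Until then, my report can say only that the serum labels Z-lines.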